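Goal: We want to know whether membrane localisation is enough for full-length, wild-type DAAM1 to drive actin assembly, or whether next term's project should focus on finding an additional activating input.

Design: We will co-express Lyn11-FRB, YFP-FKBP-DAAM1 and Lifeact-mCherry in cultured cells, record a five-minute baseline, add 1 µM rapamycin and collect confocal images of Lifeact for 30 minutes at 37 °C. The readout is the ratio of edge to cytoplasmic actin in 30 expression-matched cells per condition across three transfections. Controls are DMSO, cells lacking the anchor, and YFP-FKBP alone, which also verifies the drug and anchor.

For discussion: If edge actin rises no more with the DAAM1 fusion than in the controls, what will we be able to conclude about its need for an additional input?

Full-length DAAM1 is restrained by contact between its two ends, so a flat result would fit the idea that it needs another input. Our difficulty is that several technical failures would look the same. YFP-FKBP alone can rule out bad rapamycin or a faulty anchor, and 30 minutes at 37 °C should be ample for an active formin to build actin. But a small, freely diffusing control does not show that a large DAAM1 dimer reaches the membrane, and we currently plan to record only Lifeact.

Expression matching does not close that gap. However much fusion a cell makes, is it free to travel? The anchor can only trap protein that reaches it, and a formin may already be attached to actin filaments throughout the cytoplasm. There is a real risk that rapamycin alone would leave most of our DAAM1 there. We could not infer a need for another input from a negative result, because we might never have tested membrane localisation at all.

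Watching the fusion would reveal that failure, but to fix it we need to loosen the actin reversibly. I would add latrunculin A together with the 1 µM rapamycin, using 500 nM for about 15 to 20 minutes as an empirical starting point. Once YFP imaging shows that the fusion has reached the membrane, we wash into medium containing only rapamycin and follow Lifeact straight away. Cells taken through the same treatment without rapamycin will show ordinary recovery. We should choose next term's project on whether relocated DAAM1 shifts that regrowth towards the edge.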